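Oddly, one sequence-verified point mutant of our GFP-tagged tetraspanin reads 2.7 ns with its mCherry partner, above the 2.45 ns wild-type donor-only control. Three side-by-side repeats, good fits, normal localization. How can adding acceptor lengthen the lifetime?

The acceptor probably isn't lengthening anything. Your comparison changes both the protein and the acceptor, and the mutant's own donor-only lifetime may be 2.7 ns or higher. Measure mutant and wild type, each with and without the partner, at similar green brightness.

- Most likely, the mutation shifts GFP's baseline lifetime. Even a substitution far from the tag can move it as much as FRET does while localization stays normal, though why and how often is unclear. The mutant alone will then read long too, and that becomes your baseline. Record its emission spectrum as well, since a shift means revisiting crosstalk, detection corrections and the Förster radius.
- The constructs may carry different GFP variants or linkers, which would also make the mutant alone read long. If sequencing covered only the tetraspanin, check both whole plasmids and reclone if they differ.
- Less likely, the partner itself changes the donor's environment, perhaps by breaking up tightly packed clusters. The mutant alone will then read near 2.45 ns, and an untagged partner should lengthen it. Use that coexpression as your reference.

For a quick check on existing samples, bleach mCherry and remeasure the same cells, with donor-only cells treated identically. A rise indicates that FRET was present, while no change suggests little or none.

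Don't score this mutant as noninteracting yet. If its baseline were 2.85 ns, for example, 2.7 would represent about 5% FRET. Should the matched comparison show none, test binding by co-immunoprecipitation. Give any other mutants their own donor-only controls too.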